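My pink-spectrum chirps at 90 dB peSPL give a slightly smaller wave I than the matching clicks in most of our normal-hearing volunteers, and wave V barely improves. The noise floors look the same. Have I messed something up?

Probably not. Wave I comes mainly from the cochlear base, whose response a loud chirp can shrink. The likely reason is that intense low frequencies also excite the base. A click delivers them together with the highs, whereas a chirp staggers them. A pink spectrum strengthens the lows, so expect little or no wave I gain and only modest wave V gain. Cochlear delays also shorten with level, so the chirp may overcompensate.

The mechanism isn't settled, so try white chirps and clicks, matched in spectrum and energy, in two or three volunteers. A bigger chirp advantage points to spectrum, while one at 60 to 70 dB peSPL points to level. If neither appears, use an ear simulator to confirm that the chirp sweeps upwards over the intended duration and matches the click's spectrum.

For wave I, I'd keep the click. For a larger wave V, try a white chirp first, then a shorter, level-specific one.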